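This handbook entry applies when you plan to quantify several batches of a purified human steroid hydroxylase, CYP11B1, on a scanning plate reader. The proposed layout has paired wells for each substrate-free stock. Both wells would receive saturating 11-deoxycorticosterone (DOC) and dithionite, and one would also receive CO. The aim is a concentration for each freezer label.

1. Leave DOC out of the CO wells and their partners. Dithionite reduces the DOC-saturated enzyme only in part, and the difference assay can return too small a concentration.
2. Dilute the enzyme to about 1 µM at room temperature and add Cymal-5 to 5 mM. This detergent gives more CO complex and converts wild type fully.
3. Add dithionite, then expose the CO wells to gas in a fume hood. Scan against buffer after every addition, since subtraction between paired wells can conceal unconverted enzyme.
4. Look for the complex near 448 nm. A band near 392 nm marks unreduced enzyme, while one near 420 nm suggests inactive P420, which a variant can form in Cymal-5.
5. Determine the optical path l in centimeters, as it varies with fill volume. Subtract the reduced scan and calculate µM as (ΔA450 − ΔA490) / (0.091 × l).
6. For an estimate needing no reduction, give a separate well 400 µM DOC, confirm the 392 nm peak and calculate A393 / (0.096 × l).
7. Correct for dilution. Label the batch with the CO value if conversion is clean and the figures agree, and with the A393 estimate otherwise.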